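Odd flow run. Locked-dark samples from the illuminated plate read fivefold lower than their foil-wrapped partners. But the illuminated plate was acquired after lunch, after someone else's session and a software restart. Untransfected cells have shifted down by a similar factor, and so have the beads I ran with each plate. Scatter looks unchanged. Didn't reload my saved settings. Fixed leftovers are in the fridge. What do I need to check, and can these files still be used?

This is almost certainly an acquisition change, probably detector settings reset by the restart, since beads and untransfected cells dropped too.

1. Compare voltages or gains, laser settings and compensation in the two plates' FCS metadata. If they match, ask the facility to check laser power and delay.
2. Reload your settings, confirm the beads return to their morning position, and rerun the fixed leftovers from both plates together. Keep them dark and run them soon.

The files are usable if the populations stayed on scale and above noise. Rescale each channel using its bead medians, ideally with multipeak calibration, then redo compensation and gating. Untransfected cells should then overlap. Prefer the rerun for the figure, and only suspect a real light response if a difference survives there.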